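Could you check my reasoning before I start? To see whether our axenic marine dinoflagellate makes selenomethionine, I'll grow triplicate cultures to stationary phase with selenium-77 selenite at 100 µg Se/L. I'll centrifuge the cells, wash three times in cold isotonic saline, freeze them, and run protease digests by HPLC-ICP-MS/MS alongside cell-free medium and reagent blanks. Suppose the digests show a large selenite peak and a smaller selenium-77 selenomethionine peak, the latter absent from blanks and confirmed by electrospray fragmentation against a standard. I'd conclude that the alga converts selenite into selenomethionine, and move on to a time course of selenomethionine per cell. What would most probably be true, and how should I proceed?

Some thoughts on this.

Could anything besides the alga have made this selenomethionine? Bacteria would be my first suspect, since old algal cultures leak plenty of food. But your culture is axenic, and nothing here suggests otherwise. Could the protease supply it? Enzyme preparations can carry selenium, but it would have natural isotope ratios and appear in the reagent blank. Could the peak be another compound? Fragmentation against a standard makes that unlikely.

What do the cells do to the medium by stationary phase? They draw down carbon dioxide, raise the pH and release organic matter. Selenite could then stick to cell coverings or mineral precipitates and survive the washes. Cell-free medium would not reproduce that. So the large selenite peak need not represent an internal pool. Does that hurt your claim? No. Sorption does not build an amino acid.

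Could the lysate make it during digestion? Released thiols can reduce selenite to selenotrisulfides or elemental selenium. But selenomethionine needs selenium joined to both a specific carbon skeleton and a methyl group. That takes several enzymatic steps and cofactors. A dilute protease digest is a poor place for them.

What about handling losses? Dinoflagellates can rupture or shed their coverings when spun and chilled. Selenomethionine can also oxidize. Both would lower the signal, and neither would create a labeled peak. Is the biology plausible? Yes. Algae commonly pass selenium through their sulfur pathways and into protein.

Would culture age distort the time course? Cell size and protein content can change with growth phase. The amount per cell will therefore reflect accumulation and dilution by division, as well as synthesis. That is still the quantity you set out to measure.

With those results, I would be confident that the alga converts selenite into selenomethionine. Go ahead with the time course as planned.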